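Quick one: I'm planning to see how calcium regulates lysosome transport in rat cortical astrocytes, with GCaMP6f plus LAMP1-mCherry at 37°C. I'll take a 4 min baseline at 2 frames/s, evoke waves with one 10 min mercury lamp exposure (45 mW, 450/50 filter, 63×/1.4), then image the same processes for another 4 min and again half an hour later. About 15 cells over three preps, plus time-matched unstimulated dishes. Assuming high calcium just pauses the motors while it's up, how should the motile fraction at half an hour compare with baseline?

On a simple pause model, lysosomes would stop while calcium is high and resume as it clears, over seconds to minutes. The motile fraction at half an hour would then be back at baseline and match the unstimulated dishes.

What worries me is the light dose. Ten minutes at 45 mW is 27 J. If that power reaches the sample over a field roughly 0.3–0.4 mm across, you are delivering about 35–65 W/cm², or 20–40 kJ/cm² in total. Even if only a tenth gets through the optics, that is a heavy continuous dose of blue light for a live cell. Flavins and porphyrins absorb there and generate reactive oxygen species, which can damage mitochondria, lysosomal membranes and the transport machinery. The calcium waves may themselves be part of that injury response, and the damage need not reverse when calcium falls.

Your time-matched dishes cannot separate these effects, because they lack both the light and the calcium rise. More cells won't help either, since every stimulated cell gets both. GCaMP returning to baseline is also only weak reassurance, as the exposure may bleach it substantially.

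I would evoke calcium with a brief application of ATP, wash it out, and keep the imaging light low. If you need the lamp, find the shortest exposure that triggers a wave, and give the same exposure to cells loaded with BAPTA-AM, alongside BAPTA-only controls. Arrest that persists with the calcium rise suppressed would point to light damage, while arrest and recovery that track ATP-evoked calcium would support your model.

With the protocol as written, I expect the motile fraction to remain below baseline at half an hour, possibly far below, even if calcium itself only pauses the motors. The size of the deficit needs measuring, but you could not interpret it as lasting calcium regulation.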